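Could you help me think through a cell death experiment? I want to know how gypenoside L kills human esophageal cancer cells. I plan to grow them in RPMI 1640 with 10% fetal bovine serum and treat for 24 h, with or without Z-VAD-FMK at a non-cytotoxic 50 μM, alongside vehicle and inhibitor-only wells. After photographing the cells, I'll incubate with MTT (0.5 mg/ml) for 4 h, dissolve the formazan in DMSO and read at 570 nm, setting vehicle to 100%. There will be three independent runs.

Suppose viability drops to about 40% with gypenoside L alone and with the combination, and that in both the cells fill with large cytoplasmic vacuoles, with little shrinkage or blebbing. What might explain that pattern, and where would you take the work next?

The first thing I ask is whether Z-VAD-FMK could have failed to inhibit the caspases, since the inhibitor-only wells show only that it is tolerated. However, 50 μM is normally effective, and a failed inhibitor would leave shrunken, blebbing cells. Here the cells are vacuolated even without it, which also argues against the inhibitor having diverted apoptosis into another form of death. A staurosporine control with a PARP cleavage blot would confirm that it works.

Next I consider whether treated and vehicle cells make equal formazan per cell. Stressed, vacuolated cells may reduce MTT differently, and vehicle cells keep dividing, so normalisation does not make a 40% signal equivalent to 60% dead. That could appreciably alter the amount of killing, which I would measure with propidium iodide and cell counts. To conceal a rescue, though, the error would have to offset it almost exactly in the combination wells while leaving the morphology unchanged, which is unlikely.

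My reading is therefore that gypenoside L most likely causes caspase-independent, non-apoptotic death with cytoplasmic vacuolation. For an amphiphilic saponin, my leading explanation is lysosomal swelling with stalled autophagic clearance, followed by paraptosis-like dilation of the endoplasmic reticulum, or methuosis arising from macropinosomes. I would next identify the vacuoles using LAMP1, an ER marker, fluorescent dextran uptake and electron microscopy, and measure LC3-II and p62 with and without bafilomycin A1. Then I would test whether vacuolation and death fall together with cycloheximide, an antioxidant, calcium chelation or ATG5 knockdown, using time-lapse imaging to see whether the vacuolated cells are the ones that go on to die.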